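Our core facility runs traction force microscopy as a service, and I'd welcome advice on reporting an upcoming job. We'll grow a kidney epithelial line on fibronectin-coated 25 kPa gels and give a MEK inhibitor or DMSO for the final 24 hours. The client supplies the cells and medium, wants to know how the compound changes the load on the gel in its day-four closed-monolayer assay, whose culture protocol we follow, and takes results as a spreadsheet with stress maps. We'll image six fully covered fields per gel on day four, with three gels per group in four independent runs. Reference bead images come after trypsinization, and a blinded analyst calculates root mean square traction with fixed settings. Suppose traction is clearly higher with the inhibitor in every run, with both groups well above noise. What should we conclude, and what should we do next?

That result would answer your client's question quite directly. The main technical risk on a 25 kPa gel is small displacement, since 100 Pa acting over about 20 µm moves beads only around a tenth of a micrometre. With both groups well above noise, however, that concern is settled. Drift or incomplete trypsinization could distort individual fields, but would be unlikely to produce the same clear difference across four runs and twelve gels per group. A compound at micromolar levels or below is also very unlikely to soften the gel, and blinding with fixed settings leaves little room for analytical bias.

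Cell number could differ appreciably. Twenty-four hours is about one division cycle for many kidney lines, so if the cultures are still growing on day three, the inhibitor may leave fewer, larger cells. That would complicate a claim about how hard each cell contracts. Your client, though, asks about load on the gel under its own day-four protocol, and any change in packing is part of the compound's effect in that assay. Matching densities would answer a different question, and imaging fully covered fields already avoids comparing open edges with closed sheets.

The remaining risk lies in the wording. Neighbouring cells balance much of their force through junctions, so traction measures what reaches the substrate and need not follow tension within the sheet. Fortunately, what reaches the substrate is the quantity requested.

You can conclude with good confidence that 24 hours of MEK inhibitor increases root mean square traction on the gel, relative to DMSO, in this day-four closed-monolayer assay. Deliver the spreadsheet with field, gel and run values, giving the effect size and confidence interval from the four paired runs, along with stress maps on a common colour scale. No further experiment is needed to close the job.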